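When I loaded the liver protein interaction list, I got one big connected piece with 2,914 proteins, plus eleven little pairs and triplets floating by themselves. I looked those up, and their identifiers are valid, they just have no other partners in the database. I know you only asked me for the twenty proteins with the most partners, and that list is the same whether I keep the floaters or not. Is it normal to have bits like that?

Yes, that's completely normal. Protein interaction networks almost always have one giant connected component plus a scattering of small ones. The floaters are usually less studied proteins, or ones whose other partners didn't make it into a tissue-specific list. A protein in a pair or triplet has at most two partners, which is why your top twenty doesn't change.

You can go ahead and finish:

1. Keep the floaters in the data. They only need special handling for things like average path length, where people usually use just the big component.
2. If you haven't already, make sure you counted distinct partners, since databases often list the same interaction once per experiment or in both directions, and include proteins binding themselves.
3. Send me the twenty with their identifiers, gene names and partner counts, including any ties for twentieth place.
4. Add a line giving the database version and saying that there was one component of 2,914 proteins plus eleven pairs and triplets, which didn't affect the ranking.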